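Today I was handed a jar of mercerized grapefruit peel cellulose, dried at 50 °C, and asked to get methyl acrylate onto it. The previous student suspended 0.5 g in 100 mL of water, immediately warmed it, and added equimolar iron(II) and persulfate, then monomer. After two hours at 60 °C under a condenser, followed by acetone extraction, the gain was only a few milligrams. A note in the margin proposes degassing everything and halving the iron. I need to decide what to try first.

I should soak the fiber for 24 hours before changing any chemistry. It entered the last reaction dry, probably with collapsed pores that hid the grafting sites. That alone can separate almost no grafting from a near doubling of mass. Degassing would leave those sites hidden and seems unnecessary under a condenser, while halving the iron could cost me yield.

I will stir replicate 0.5 g portions slowly in 100 mL of room-temperature water and react them tomorrow in that water, alongside unsoaked controls. All will run under air in the hood. Each gets the same few millimolar of both salts for 10–15 minutes at 40 °C, then distilled monomer added slowly to 0.24 mol/L, then two hours at 60 °C. After washing, a 72-hour acetone Soxhlet extraction and drying, I will calculate 100 × mass gained / initial dry mass.

The best soak length is not well established, so I will extend it until grafting plateaus. If soaked fiber also fails, I will check temperature, persulfate and time before reaching for nitrogen.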